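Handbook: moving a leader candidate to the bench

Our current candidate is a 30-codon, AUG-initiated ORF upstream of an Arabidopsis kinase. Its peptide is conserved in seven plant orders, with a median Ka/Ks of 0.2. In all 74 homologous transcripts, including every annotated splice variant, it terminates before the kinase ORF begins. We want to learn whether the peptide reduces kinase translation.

Transcript records reflect splicing and annotation, either of which can join upstream and main ORFs. When joined records occur, their fraction needs comparing with known regulators. Here there are none, so test directly.

1. Build native and frameshifted leader reporters, preserving the uORF's start and stop to isolate its coding sequence.
2. Normalize activity to a co-transfected control, then to normalized reporter mRNA, to account for delivery and abundance.
3. Read higher mutant translation as support for sequence-dependent repression. Equal output is inconclusive because regulation may require particular conditions.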